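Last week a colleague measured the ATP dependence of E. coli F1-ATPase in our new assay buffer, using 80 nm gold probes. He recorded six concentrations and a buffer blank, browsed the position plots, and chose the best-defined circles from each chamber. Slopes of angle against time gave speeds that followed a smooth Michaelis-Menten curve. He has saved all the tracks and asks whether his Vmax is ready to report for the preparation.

So far, his Vmax describes only the chosen circles. Most rotors may look like smudges, and distinct circles can run slower. A shortfall of around a fifth is plausible even with an excellent fit and ordinary Km, although evidence for that size is thin. Adding smudges to his angle analysis would lose turns at false center crossings.

He should reselect and remeasure from all tracks, dropping only pairs and tracking jumps. The two-sided power spectrum of x + iy gives forward power F and backward power R. The score is sum(F − R)/sum(F + R), taken between the lower of 10 Hz or 5% of typical speed and half the frame rate. Speed is the center of a Gaussian fitted to F − R over the longest stretch above one-third of maximum speed.

Reasonable starting minimums are 0.15 for the overall score, 0.2 while spinning, and 80% for the Gaussian's share of the difference area. He should raise them until the blank yields almost nothing, then refit the means. Comparing spectral speeds of his circles and the newly admitted rotors will show how much his choice mattered.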